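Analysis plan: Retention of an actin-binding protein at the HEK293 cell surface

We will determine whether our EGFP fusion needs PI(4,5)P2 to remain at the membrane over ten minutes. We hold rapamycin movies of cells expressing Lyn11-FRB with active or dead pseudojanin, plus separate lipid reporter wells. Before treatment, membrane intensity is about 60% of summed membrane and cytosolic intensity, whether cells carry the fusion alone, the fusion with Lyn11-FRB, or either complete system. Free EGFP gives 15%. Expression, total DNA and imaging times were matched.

The deciding step is to compare raw starting localization with and without Lyn11-FRB. When this anchor displaces a protein beforehand, baseline normalization and a dead-enzyme control both conceal the loss, and release can look misleadingly small. Here localization is about 60 in every condition, far above the floor of 15. We will therefore use the standard analysis.

1. We will subtract background and measure mean membrane intensity, M, and mean cytosolic intensity, C, in every frame. The same rules for drawing regions and excluding out-of-focus cells will apply to both enzyme groups.

2. We will calculate L = 100 × M/(M + C), then express each cell's values as a percentage of its average before rapamycin.

3. We will verify that both enzymes reach the membrane and that only the active one releases the PI(4,5)P2 reporter. A session in which depletion fails cannot answer our question and will be excluded.

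4. Our primary outcome will be the difference in normalized L between active and dead enzyme at ten minutes. We will average cells within each independent transfection and report the difference across transfections with its confidence interval.

5. We will mark the level expected for complete release on each plot. This is 100 × 15/60, or 25% of baseline, so the assay has ample room to show a response.

6. We will interpret a greater decline with active enzyme as evidence that retention depends on the depleted lipid, noting that pseudojanin removes PI4P as well as PI(4,5)P2. If the reporter leaves and the interval excludes a meaningful decline in our protein, we will conclude that protein already at the membrane stays there through ten minutes of depletion.

Our claims will concern retention over this period. The anchor dose and tether need no adjustment, and the existing movies are suitable for the analysis.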